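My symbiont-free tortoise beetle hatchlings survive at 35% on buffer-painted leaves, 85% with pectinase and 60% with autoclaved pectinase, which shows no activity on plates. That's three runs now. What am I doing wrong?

Probably nothing. An intermediate autoclaved group is what I'd expect in these hatchlings. The 25 points between active and autoclaved enzyme are your evidence for catalysis, and the 25 between autoclaved enzyme and buffer are most likely nutrition. I'd consider these, in order:

- The preparation is feeding them. Protein survives autoclaving as food. Without pectinase, hatchlings struggle to reach the protein inside leaf cells, so even a tiny amount lying free on the surface can help them survive. Commercial pectinases also often contain plenty of glycerol, sugars or maltodextrin. To remove small additives, desalt or dialyse the stock into your painting buffer, then split it and autoclave half.
- The leaves differ physically. Protein solutions wet a waxy leaf differently from buffer and may change how readily larvae start feeding. Apply equal volumes per area with the same wetting agent, dry them equally and compare feeding scars after a day.
- A little activity remains below the plate's detection limit. This is unlikely after proper autoclaving, but easy to exclude by incubating overnight with polygalacturonic acid and measuring reducing sugars against a time-zero blank. Run 1% and 0.1% active enzyme alongside to show what you could detect, and autoclave longer if you find any.

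For the next run, I'd compare buffer, dialysed active enzyme, dialysed autoclaved enzyme, your original autoclaved preparation and BSA at matched protein concentration. If dialysis removes the partial rescue, small additives were responsible. If it persists and BSA matches it, as I'd expect, it's a general protein effect. If it persists and BSA does nothing, suspect a larger component, such as a polysaccharide carrier, and move to a purer enzyme. Allow about 60 hatchlings per group for 80% power to separate 35% from 60%, and more if they share dishes. Split each clutch across treatments and account for dish and run in the analysis. If you have hatchlings with their symbionts, add them to show how complete the rescue is.

Your existing runs remain usable. Report all three groups, with active versus autoclaved as the main comparison. If that difference holds across runs, you can say that active pectinase improves survival beyond the benefit of the preparation itself.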